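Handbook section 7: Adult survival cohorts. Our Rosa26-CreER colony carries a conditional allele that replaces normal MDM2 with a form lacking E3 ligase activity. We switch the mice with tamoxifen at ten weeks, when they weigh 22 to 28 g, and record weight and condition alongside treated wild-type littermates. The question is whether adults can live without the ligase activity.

1. Inject tamoxifen subcutaneously, with protocol approval. Intraperitoneal tamoxifen in oil can severely injure the gut while p53 accumulates, making this survivable genotype look lethal.
2. Give 3 mg on day 1 and 2 mg on days 2–4. The change of route needs no dose reduction.
3. Confirm switching by allele-specific PCR and p53 staining, because poorly induced mice also survive.
4. Weigh daily. If mutants sicken, compare routes at matched dose and recombination. Healthy littermates cannot clear the procedure, since the injury requires the mutation too.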